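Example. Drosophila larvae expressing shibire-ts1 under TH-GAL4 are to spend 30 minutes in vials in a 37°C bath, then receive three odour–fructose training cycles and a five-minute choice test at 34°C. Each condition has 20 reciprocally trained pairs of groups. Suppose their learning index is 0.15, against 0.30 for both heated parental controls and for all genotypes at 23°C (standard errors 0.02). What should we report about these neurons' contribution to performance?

Let's follow a larva into the bath. Its body is tiny, so it warms almost as fast as the vial, probably within a few minutes. Above roughly 30°C, the mutant dynamin stalls vesicle recycling, and active terminals have the rest of the half hour to run down. Could they recover during transfers? Brief cooling might restore a little release, but with training and testing at 34°C, we are soon back at a restrictive temperature. Any surviving release would most likely make us underestimate the neurons' contribution, and would not explain the deficit.

Could the larva simply be too heat-stressed to learn? That would have to cost half its score, yet both heated parental controls still reach 0.30. The experimental genotype is also normal at 23°C, which argues against a standing defect.

So we report that inhibiting TH-GAL4 neuron output roughly halves odour–fructose learning performance, a drop of 0.15 with a standard error of about 0.03. These neurons are needed for full performance under these conditions. Because the block spans training and testing, we don't assign the effect to acquisition, retrieval or sensory and motor function, and we don't call the remainder dopamine-independent, since the driver misses some dopamine neurons.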